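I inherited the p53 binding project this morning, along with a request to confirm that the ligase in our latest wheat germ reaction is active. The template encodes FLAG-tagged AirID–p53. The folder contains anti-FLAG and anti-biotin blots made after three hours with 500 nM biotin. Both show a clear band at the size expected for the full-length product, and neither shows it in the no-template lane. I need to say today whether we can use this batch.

The usual check is to look for biotin on the enzyme itself, and its weakness is that unfused AirID gives no detectable band even when it works. If I had a blank lane from the free enzyme, I could conclude nothing about activity until I had tried an AviTag substrate or a known partner.

But this template encodes AirID joined to p53, and that fusion does become biotinylated. The biotin plausibly lands on the bait or on neighbouring subunits of its oligomer. I do not need to know which to answer today's question, so I can read these blots in the normal way.

The FLAG band locates the product, the biotin band coincides with it, and the no-template lane rules out an endogenous wheat germ protein at that position. I will record the ligase as active and release the batch. Whether it labels MDM2 specifically is a matter for the binding experiment itself, where I will include free AirID and a non-interacting protein as usual.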